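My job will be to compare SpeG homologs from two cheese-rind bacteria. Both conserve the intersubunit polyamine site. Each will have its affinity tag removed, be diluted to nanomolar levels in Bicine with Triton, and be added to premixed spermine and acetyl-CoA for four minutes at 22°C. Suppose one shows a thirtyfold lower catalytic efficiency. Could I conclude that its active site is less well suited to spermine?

Interference from the tags would be the standard objection, but both will be gone.

What bothers me is that both proteins wait without a ligand that probably controls their shape, and are then judged on their first few minutes with it. In that arrangement, a rate can mix catalytic ability with how readily the protein leaves its resting state. Identical handling doesn't make the comparison fair, because two proteins may relax and recover differently.

Staphylococcal SpeG can appear around a thousand times less efficient when it starts free of polyamine. The likely reason involves loop ordering and subunit assembly, though that isn't proven. I can't assume that either of my homologs behaves this way, but both have the site, and thirtyfold fits easily within such an effect. The apparent loser might just depend more on priming, and I would go hunting for active-site differences that explain nothing.

So I need to measure each with spermine present from the first dilution, using acetyl-CoA as the trigger. I'll make 100 µg/mL stocks in 4 mM spermine and 40× working stocks in 0.4 mM. These go twentyfold into double-strength test concentrations, with 10 µM final carryover counted. For each homolog separately, I'll extend pre-incubation until the rate holds steady, starting reactions with an equal volume of 2 mM acetyl-CoA. Unprimed enzyme goes on the same plate under the same conditions. A gap due to handling should shrink with priming, and only a gap that survives will send me to the active sites.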